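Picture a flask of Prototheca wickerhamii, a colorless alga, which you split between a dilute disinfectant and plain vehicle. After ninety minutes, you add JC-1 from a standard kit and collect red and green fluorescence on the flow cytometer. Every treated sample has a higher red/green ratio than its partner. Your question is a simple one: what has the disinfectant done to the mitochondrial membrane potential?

You cannot tell yet. The textbook answer is hyperpolarization, but in this species CCCP, which we use to collapse the potential, can also send the ratio up. That observation is narrowly based and unexplained, so do not assume it holds everywhere. Find out whether it holds in your tubes.

Begin by repeating the experiment with vehicle, disinfectant and preferably a range of CCCP doses, stained side by side in the same way. Leave some treated cells unstained to measure background. After correcting for background, divide red by green to get R. For each replicate, divide the treated R by the vehicle R to get F. Examine the two colors individually as well.

Now comes the step that matters most. Look at F for CCCP. Is it clearly below one? Then the textbook reading has provisional support. Is it near one, above one, or missing? Then you may assign no direction. You may be tempted to say that anything resembling CCCP must depolarize, but a dye that fails its control may not be reporting potential at all.

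Then ask what else happened at that dose and time. Use propidium iodide for membrane integrity and, in another aliquot, DCFH-DA for oxidation. Oxidation strengthens the case for mitochondrial involvement, although a disinfectant that makes cells permeable could change staining by that route alone. Add electron microscopy where possible, because it can reveal damage that JC-1 misses. To claim a direction, though, you need another potential-sensitive probe that passes an uncoupler test of its own.

Finally, write only what you know. If CCCP went up too, give the fold increase and say that it may reflect mitochondrial perturbation, without establishing whether or which way potential moved. Without CCCP, give the ratio and call the assay unvalidated, noting its paradoxical behavior in this species.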